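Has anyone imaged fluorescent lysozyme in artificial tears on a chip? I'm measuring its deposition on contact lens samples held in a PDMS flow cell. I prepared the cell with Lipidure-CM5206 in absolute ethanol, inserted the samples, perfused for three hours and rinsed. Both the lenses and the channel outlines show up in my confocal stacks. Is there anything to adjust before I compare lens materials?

Those outlines arise when protein sticks to PDMS, which can remain about as adsorptive after ethanol-based coating as without it. Your lenses may therefore be underdosed.

In a hood, briefly fill a lens-free device with 0.5 wt% Lipidure in ethanol/chloroform, mixed 1:9 by volume. Empty it, dry until its weight and shape stabilise, and rinse. Chloroform likely anchors the polymer by swelling the silicone, and the effect outlasts ethanol washing and heat sterilising. Evidence covers only albumin, so compare lysozyme wall fluorescence against an uncoated device.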